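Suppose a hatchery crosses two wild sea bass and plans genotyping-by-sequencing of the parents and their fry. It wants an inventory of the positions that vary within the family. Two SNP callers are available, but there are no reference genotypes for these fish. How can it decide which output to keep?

Inheritance makes offspring heterozygosity zero for AA×AA, half for AA×Aa and Aa×Aa, and one for AA×aa. So, after dropping fixed non-reference sites, split at heterozygosities of 0.2 and 0.8, dividing the middle at minor allele frequency 0.37. Calls contradicting their class estimate error, though independent genotypes haven't confirmed this approach. Compare each class at equal numbers of middle-class calls.

Occasional miscalls at invariant sites land below 0.2, so checking segregating markers misses them. In cassava, Tassel 3 can exceed GATK there about thirtyfold. For bass, count those sites and discard them if plentiful.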